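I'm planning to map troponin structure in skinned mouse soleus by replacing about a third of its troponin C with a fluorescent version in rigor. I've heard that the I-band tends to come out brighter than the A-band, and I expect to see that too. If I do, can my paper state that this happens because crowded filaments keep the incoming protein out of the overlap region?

Offer that only as a possibility. Easier access to uncrowded sites could explain it, but rigor attachment might itself alter exchange. The zones also differ in accessory proteins and in dimming by blur, so comparing them doesn't isolate crowding.

The brighter I-band is known from glycerinated rabbit psoas partly exchanged in rigor. Results differ between labs, and yours is another muscle and species, so check the pattern first.

Record sarcomere length during exchange and measure your point spread function (PSF). Blur a uniformly labeled sarcomere model with it and compare that with total intensity. Keep label density ρ uniform if they agree, and otherwise fit a density per zone.

For structure, use the four parallel and perpendicular excitation and emission combinations to obtain P2 = (3⟨cos²θ⟩ − 1)/2, with θ the probe's angle to the filament. This is independent of overall brightness. Fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ is convolution, and confirm the zonal values under both density models. Report any bias you measure as a finding, and leave its cause open.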